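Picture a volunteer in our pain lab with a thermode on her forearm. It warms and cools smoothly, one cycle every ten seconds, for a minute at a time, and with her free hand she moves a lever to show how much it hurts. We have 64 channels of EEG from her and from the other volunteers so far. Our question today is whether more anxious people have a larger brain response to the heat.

The peaks in a spectrum like hers can have different origins. Continuous rating can add power at 0.2 and 0.3 hertz while hardly touching the fundamental at 0.1. If you add them up, as is customary in frequency tagging, your correlation with anxiety might be about how people work a lever. So use the fundamental alone. That is the decision that matters most.

Start by recording the same heat with and without the lever, with your high-pass at about 0.02 hertz or lower.

Next, look at the waveforms for brief evoked responses, because a blip that recurs every cycle can pass for an oscillation. Call a trial s0. Take a half-second moving mean, and call that s1. Give s1 a two-second median filter, then a Gaussian with a one-second full width at half maximum, and call that s2. You analyze s0 minus s1 plus s2. Fit the windows to your blips, keep them well below a cycle, and clean every condition alike.

Now Fourier transform each trial's six whole cycles and average log power over trials, using a cluster chosen beforehand, say Cz and its neighbors with an average reference. Your score is the value at 0.1 hertz minus the mean of the values one sixtieth of a hertz to either side. Also turn each trial's phase at 0.1 hertz into a unit vector, average the vectors, and take the length. That is phase coherence.

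Before you touch the anxiety data, check that scores exceed zero across people and that coherence beats random phases. Painful heat is likely to pass, whereas sound may well fail. If yours fails, report no reliable response.

Can you ever use a harmonic? Yes, if it persists without the lever, and you estimate it from those runs. The evidence here is slim, so compare conditions at each frequency, including the fundamental. Without that control, your fundamental is provisional, and you report harmonics separately as possibly task-related.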